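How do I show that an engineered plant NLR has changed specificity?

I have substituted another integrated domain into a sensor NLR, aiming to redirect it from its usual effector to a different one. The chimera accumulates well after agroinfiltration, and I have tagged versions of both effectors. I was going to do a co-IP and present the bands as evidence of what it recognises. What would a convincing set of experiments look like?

Base the claim on activation, and put a receptor lacking the integrated domain in your very first co-IP. An effector can be recovered through any part of the bait, including through bridging proteins. Because your chimera keeps most of its parent, the usual effector may still appear even when the switch has worked. Bands alone would then suggest failure or broader recognition.

1. Make the deletion by fusing the domains on either side. This is the control that asks whether the domain is needed for a band. An irrelevant effector cannot answer that.
2. Set up six combinations in parallel: wild type, chimera and deletion, each with either effector.
3. Use trial input blots to match effector levels. A highly expressed effector might need an inoculum of OD600 0.06 in place of 0.6, although its band may well remain.
4. Check both effectors against the purified replacement domain by analytical gel filtration or calorimetry.
5. In separate infiltrations, add the helper NLR and score cell death. Include controls omitting the effector and omitting the helper. Try a different helper allele if the chimera is autoactive.
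6. Compare the new interaction with a stable protein shown not to bind in vitro. Verify any interface mutant first, as extensive interfaces can withstand multiple changes.
7. Read everything together. A newly gained band with direct binding and cell death supports new recognition. A band that persists in the deletion, with neither domain binding nor cell death, indicates an unproductive association with the remaining receptor.

Support for this effect is limited to qualitative observations on two transiently expressed rice receptors. Its strength, site and directness are unsettled, and weak contact with the replacement domain remains possible. Your deletion will show whether it applies to your receptor. It does not affect all effectors, so co-IP is still useful when each has its own controls.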